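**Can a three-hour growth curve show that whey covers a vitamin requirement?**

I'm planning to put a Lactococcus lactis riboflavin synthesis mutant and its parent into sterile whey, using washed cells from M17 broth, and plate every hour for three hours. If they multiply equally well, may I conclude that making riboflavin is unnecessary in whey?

Test riboflavin-limited cells first. Listeria menaquinone mutants look normal in macrophages for hours after rich broth but falter after limitation, although this isn't established for your system. Pregrow both strains in M17 and in defined medium with ample or limiting riboflavin, titrating to find a dose that restricts mutant yield. Inoculate whey at equal viable counts, with and without added riboflavin. If limited mutants keep up, your conclusion is supported. If only they lag and riboflavin rescues them, report a requirement dependent on previous supply. If rescue fails or well-supplied mutants lag, troubleshoot the medium, starvation damage and uptake.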